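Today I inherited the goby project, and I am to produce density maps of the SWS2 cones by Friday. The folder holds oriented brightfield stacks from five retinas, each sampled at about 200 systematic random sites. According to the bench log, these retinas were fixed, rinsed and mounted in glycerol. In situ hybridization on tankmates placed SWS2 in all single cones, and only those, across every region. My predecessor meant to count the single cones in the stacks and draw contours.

Is there any reason I can't simply finish what she started? The mention of hybridization makes me pause. When a wholemount goes through that procedure and is then counted, it may have shed photoreceptors, which would lower the densities and could put the peak in the wrong place. So what matters is the history of the tissue in these particular stacks.

The log settles it. These five went from fixative to rinse to glycerol, and the probe was used on other fish. Any cones lost from those tankmates have no bearing on my counts. Their labelling only tells me that a single cone is an SWS2 cone, and it covers every region. I need neither new tissue nor a correction.

I'll count single cones in each frame and divide by its area in mm². I'll confirm that the coefficient of error is under 0.1, smooth with a Gaussian kernel matched to the site spacing, and record the height and location of each peak. I can start on the first retina this afternoon.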